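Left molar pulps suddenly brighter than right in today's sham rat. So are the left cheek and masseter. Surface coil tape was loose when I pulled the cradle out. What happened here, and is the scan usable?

The coil almost certainly slipped toward the left. Tissue nearer a surface coil looks brighter, which explains why pulp, cheek and masseter all changed together. The scan is probably fine for anatomy, but raw intensities aren't comparable between sides or with earlier sessions.

To see whether you can rescue the numbers:

1. Look for blurring or ghosting around the molars. If the pulp edges are smeared, or the right side is barely above noise, exclude the affected measurements.

2. Divide each pulp's mean by that of muscle on the same side and slice, at a similar distance from the coil. If left and right ratios agree within your usual sham range, keep them and flag the session.

3. If you acquired a T2 map, favor that, because fitted T2 is largely independent of receive sensitivity when signal is adequate.

If the ratios remain lopsided, rescan in the next day or two if your protocol allows, or treat this time point as missing. Only asymmetry that persists with a centered coil, or visible swelling, would make me suspect the rat.

Next time, secure the coil to the cradle with a strap, anchor the cable separately so it can't tug during insertion, and check that both masseters look equally bright on the localizer.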